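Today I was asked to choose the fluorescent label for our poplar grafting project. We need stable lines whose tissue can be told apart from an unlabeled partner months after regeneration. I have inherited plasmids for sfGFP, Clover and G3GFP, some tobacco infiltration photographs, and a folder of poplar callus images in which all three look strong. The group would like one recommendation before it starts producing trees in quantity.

Variants that look equally bright in callus can diverge once cells differentiate, even with an identical vector and promoter. In cotton, G3GFP goes pale in somatic embryos while sfGFP and Clover hold up under doubled 35S. All my images were taken before such a difference could show, so they only tell me that the constructs work.

I cannot simply borrow the cotton ranking. It is qualitative, comes from one cultivar and could include insertion effects, and G3GFP has worked in other crops. Above all, I need to see these proteins in regenerated poplar.

1. I will check that backbone and promoter match across the plasmids, and reclone if necessary. My provisional reference will be sfGFP, which also has to prove itself here.
2. I will regenerate several independent lines per construct in parallel, including empty-vector lines.
3. I will image callus, shoots of matching stage, and then stems, roots and leaves, with the green channel settings locked.
4. For each tissue I will calculate R = (candidate − empty vector) / (sfGFP − empty vector). If R falls after differentiation across lines, I will suspect the candidate protein. I will also plot the two corrected signals separately, because a shared decline could leave R unchanged. That would send me to the promoter or the tissue.
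5. Before calling anything untransformed or silenced, I will run PCR for the insert and a western blot for the protein. Older leaves can look dim despite holding plenty of reporter, possibly because of chlorophyll. If that happens, I will use young tissue or put tdTomato through the same checks.
6. I will confirm that fluorescence segregates with the transgene when we can get progeny. Poplar takes years to flower, so until then I will record inheritance as untested.

For now I will recommend a small pilot, with the final choice resting on the regenerated stems we actually intend to graft.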